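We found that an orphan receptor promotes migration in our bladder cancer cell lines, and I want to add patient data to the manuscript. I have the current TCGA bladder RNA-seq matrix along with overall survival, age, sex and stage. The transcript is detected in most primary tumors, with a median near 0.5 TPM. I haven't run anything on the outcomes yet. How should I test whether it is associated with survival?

Get a second, separately processed quantification of those tumors, and run the same analysis on both. At 0.5 TPM there are few reads, and choices about annotation and read assignment may rival the real differences between patients. Standard pipelines can correlate at only about 0.4 for such a gene and support different survival conclusions. A single hazard ratio would hide that.

1. From UCSC Xena, take the GDC STAR values, in log2(TPM + 1), and the legacy RSEM values, in log2(normalized count + 1). Do not log either again. Check provenance, because another portal may simply redistribute your existing data.
2. Write down which source is primary before looking at outcomes.
3. Match primary tumors by patient, and by aliquot where possible. Keep only patients present in both.
4. Calculate Spearman and Pearson correlations and the fraction on the same side of the median, where chance gives about half. Changing the pseudocount cannot repair poor rank agreement.
5. Within the matched patients, convert each source to z = (x − mean)/SD, since their log units are not comparable.
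6. Fit a Cox model with continuous z, age, sex and stage to each source, using identical patients. If a covariate violates proportional hazards, stratify both models alike.
7. Report both hazard ratios per standard deviation, their 95% intervals, the agreement statistics, and each pipeline and release.

If direction and size are similar, call the association robust to the processing tested. If conclusions differ, keep the primary estimate and call it processing-sensitive, even when the other suits your manuscript better. Significance in just one source does not show that the estimates differ statistically.

Evidence for this problem is narrow, so your own agreement statistics must show whether your receptor is affected. They won't tell you which source is more accurate, and replication still needs another cohort.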